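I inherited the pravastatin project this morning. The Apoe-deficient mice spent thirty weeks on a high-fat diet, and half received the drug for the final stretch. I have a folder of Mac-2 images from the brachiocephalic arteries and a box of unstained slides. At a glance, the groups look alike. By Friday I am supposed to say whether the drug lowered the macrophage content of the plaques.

Mac-2 marks only a subset of plaque macrophages, a share that shrinks as lesions advance and grows under a statin. My controls are therefore probably the most undercounted, which could conceal a real benefit. I will stain the spare slides for CD68 and base Friday's answer on that. With a Mac-2 co-stain and a nuclear dye, I will also divide double-positive cells by all CD68-positive cells for each mouse, and list that separately as phenotype. The existing images alone leave total macrophage content undetermined.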